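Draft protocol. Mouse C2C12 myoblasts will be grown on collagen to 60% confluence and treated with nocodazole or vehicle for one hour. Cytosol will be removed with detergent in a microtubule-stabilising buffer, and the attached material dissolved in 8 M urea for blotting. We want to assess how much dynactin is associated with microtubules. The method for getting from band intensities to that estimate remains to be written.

Comments. The sample is whatever withstands a removal step. Such a remainder overstates its intended component whenever something else withstands that step too. Chemists meet this when they burn the coating off silver nanoparticles and weigh the ash as metal, although it can also contain borate salt.

Here the detergent is the furnace and the nuclei are the salt, with the complication that nuclei can respond to treatment. In human cells, nocodazole depletes residual tubulin but enriches dynactin, dynein, BICD2 and LIS1, apparently at the nuclear envelope. If myoblasts do likewise, the drug lane will overstate the background, and subtracting it will give too small a microtubule pool, or even a negative one. That is only a suspicion in these cells, so build in the test.

1. Titrate nocodazole from 6 µM by tubulin staining, and confirm loss of tubulin and MAP4 from the residue.
2. Load equal cell equivalents, without normalising to dynein or its partners.
3. Image dynactin and tubulin in both conditions, with and without extraction, paying particular attention to the nuclear rim.
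4. Report the band difference as a net change in retained dynactin. If the rim brightens, assess microtubule association from the images instead.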